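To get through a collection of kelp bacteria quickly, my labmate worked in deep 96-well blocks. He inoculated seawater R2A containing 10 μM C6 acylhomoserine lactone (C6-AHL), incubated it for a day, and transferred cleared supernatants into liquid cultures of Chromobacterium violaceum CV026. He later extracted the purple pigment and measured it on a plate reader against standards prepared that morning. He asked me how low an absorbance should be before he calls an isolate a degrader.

No cutoff is defensible until he knows what an uninoculated well would read after the same incubation. R2A and casamino acids media made with seawater can silence the CV026 response to this much AHL without any cells. A plate reader relies on the same response as an agar halo test, so his whole block could look positive. Whether the medium damages the signal or disturbs the sensor is uncertain, and adding buffer is no guaranteed cure.

Unless his sterile medium with AHL still induces strong color after a full day, I would repeat the work with the cells transferred to phosphate-buffered saline (PBS).

1. Validate the block format by incubating AHL in cell-free PBS and confirming strong pigment production.
2. Grow the isolates in seawater R2A without AHL for about a day, or until turbid.
3. Pellet 0.5 mL of each within the block's speed rating. Draw off all the medium and rinse once with PBS.
4. Suspend each pellet in 0.5 mL of 1× PBS containing 10 μM C6-AHL. Give every block cell-free PBS wells with and without AHL.
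5. Shake overnight at 30°C, for no more than 24 hours, and confirm that the pH is under 7.5.
6. Spin again, add equal supernatant volumes to CV026, and measure pigment after 24 hours at 30°C.
7. Flag wells clearly paler than the incubated AHL control, provided that control is strongly purple. Suspect an artifact if nearly all qualify.
8. Repeat hits with cells killed at 100°C for 15 minutes. Continued color loss points to adsorption or heat-stable activity.
9. Analyze ethyl acetate extracts by liquid chromatography with mass spectrometry, calculating percent loss as 100 × (1 − sample signal / incubated control signal).

He may miss isolates whose enzymes were already secreted or that need more salt. A saltier buffer would need its own cell-free validation.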